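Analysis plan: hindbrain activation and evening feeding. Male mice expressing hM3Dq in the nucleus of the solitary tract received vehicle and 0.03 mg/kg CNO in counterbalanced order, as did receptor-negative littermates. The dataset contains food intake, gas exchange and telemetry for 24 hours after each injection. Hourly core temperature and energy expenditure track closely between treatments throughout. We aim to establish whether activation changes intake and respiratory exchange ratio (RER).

We will use the standard within-animal comparison. Reduced intake and RER become hard to interpret when strong activation, as can occur with 1 mg/kg CNO, pushes mice towards torpor, because cold animals with suppressed metabolism eat little and rely on fat. Here the dose is low, and neither temperature nor expenditure falls even at hourly resolution. No further dose finding is needed.

The primary outcomes will be cumulative intake and mean RER over the first four hours. For each, we will fit a mixed model with treatment, receptor status, their interaction and session order as fixed effects, and mouse as a random intercept. The interaction tests whether CNO acts differently in mice carrying the receptor. We will report estimates with 95% confidence intervals and plot the full time courses, including temperature and expenditure.

Any receptor-dependent reduction will be reported as an effect of activating these neurons at this dose. Because eating less itself lowers RER, we will describe that outcome as measured with food available.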